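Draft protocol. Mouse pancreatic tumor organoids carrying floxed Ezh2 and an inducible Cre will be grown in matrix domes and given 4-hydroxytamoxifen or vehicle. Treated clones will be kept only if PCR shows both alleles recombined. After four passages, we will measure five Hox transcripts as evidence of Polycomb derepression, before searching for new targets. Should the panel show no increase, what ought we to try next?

Comments. Inefficient Cre would be most people's first suspect, but the clones are already selected for recombination of both alleles.

The protocol does assume that a regulator's best-known targets will respond however the cells are grown. Yet silencing can wear away unevenly when an enzyme is removed, and the genes released in one culture system may stay shut in another. If that applies to these five transcripts, you could discard good clones while the real response goes unmeasured.

There is a specific reason to suspect it. In mouse lung adenocarcinoma, Ezh2 loss raises Hox expression in monolayers, but not in tumoroids or tumors. The probable reason is the H3K27me3 that null tumoroids retain at those promoters. Tissue-lineage genes that lose the mark, Foxp2 among them, respond instead. That evidence comes from one model, so the pancreas needs its own check, and its responsive genes may be different ones.

1. Blot for EZH2 and global H3K27me3, and judge the knockout on those.
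2. Sequence null and control cells as both organoids and monolayers, comparing genotypes separately within each format.
3. Read the absolute Hox counts before filtering, and report silent genes as unexpressed.
4. Map H3K27me3 in the organoids. If the lung pattern holds, Hox promoters should keep it.
5. Pursue upregulated genes whose peaks vanish or fall at least twofold, looking first at lineage regulators.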